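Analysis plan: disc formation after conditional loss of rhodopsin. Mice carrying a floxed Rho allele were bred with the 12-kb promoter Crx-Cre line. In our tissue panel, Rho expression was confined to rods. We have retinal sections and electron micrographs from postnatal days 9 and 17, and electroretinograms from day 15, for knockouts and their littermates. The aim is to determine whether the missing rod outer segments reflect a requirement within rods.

The choice of Crx driver can distort a phenotype when the floxed gene is also needed outside photoreceptors. The 12-kb transgene recombines in pigment epithelium and parts of the brain, so using it on a housekeeping gene can produce retinal whorls and systemic illness. Such targets call for the 219-kb BAC-Crx-Cre. Rho expression, however, is restricted to rods, and excising a silent gene elsewhere removes no protein. We will therefore analyze the existing cohort as a standard conditional knockout.

We will first confirm rhodopsin loss by staining sections. An observer masked to genotype will then score connecting cilia and nascent discs at day 9 and count rows of photoreceptor nuclei at both ages, at matched distances from the optic nerve. Dark-adapted and light-adapted responses will be compared with those of Cre-negative flox/flox littermates, with each mouse counted as one replicate.

If discs are deficient while nuclear rows are still preserved, we will conclude that rods need rhodopsin to build outer segments. No second driver is required.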